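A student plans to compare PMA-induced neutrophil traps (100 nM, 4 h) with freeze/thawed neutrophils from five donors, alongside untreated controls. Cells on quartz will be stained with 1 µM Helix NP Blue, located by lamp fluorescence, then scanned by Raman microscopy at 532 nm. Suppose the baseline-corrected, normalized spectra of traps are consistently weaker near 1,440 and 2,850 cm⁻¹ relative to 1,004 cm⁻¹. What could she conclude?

The bands near 1,440 and 2,850 cm⁻¹ come from CH₂ bending and symmetric stretching. Protein contributes to the first, but the second is dominated by lipid chains. The sharp 1,004 cm⁻¹ band is phenylalanine, so her ratios mainly compare lipid with protein.

I did wonder whether the DNA dye could distort these weak spectra. To explain the result, it would have to add appreciable signal at 1,004 cm⁻¹ or bias the baseline at two widely separated positions, and do so differently in the two preparations. Helix NP Blue absorbs around 430 nm and very little at 532 nm, so fluorescence and resonance enhancement should be small. It also stains both preparations, and any residual fluorescence would be broad and largely removed by baseline correction. It is an unlikely explanation, which one unstained sample could confirm.

Traps are also thin, so background subtraction matters more for them. However, quartz contributes little at 2,850 cm⁻¹, and a consistent fall in both CH₂ bands is hard to attribute to the substrate, provided the phenylalanine peak is clearly above noise.

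She can reasonably conclude that the sampled PMA-induced traps have a lower lipid-to-protein ratio than freeze/thawed neutrophils, and that Raman spectra distinguish the two on that basis. This fits protein-coated chromatin spreading away from cell membranes, while freeze/thawed remnants retain much of their membrane material. The difference is relative, so it does not by itself show lipid degradation or establish the same signature for other trap stimuli or forms of cell death.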